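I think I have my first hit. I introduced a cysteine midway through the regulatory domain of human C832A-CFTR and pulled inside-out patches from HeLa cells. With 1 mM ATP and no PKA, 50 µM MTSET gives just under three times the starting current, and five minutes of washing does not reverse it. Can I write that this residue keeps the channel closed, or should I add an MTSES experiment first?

That claim would credit your residue with something C832A can do alone. Its current grows two- to threefold in MTSET, with or without phosphorylation, so your irreversible increase does not even establish labeling. Responsive regulatory sites run nearer ten- to twentyfold before PKA. Repeat your exact protocol on the parent, compare leak-subtracted fold increases, and proceed only if yours is significantly higher. MTSES won't settle it, as 50 µM strongly and permanently inhibits the parent too. Not every lab finds the same behavior, so check both reagents on your own control.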